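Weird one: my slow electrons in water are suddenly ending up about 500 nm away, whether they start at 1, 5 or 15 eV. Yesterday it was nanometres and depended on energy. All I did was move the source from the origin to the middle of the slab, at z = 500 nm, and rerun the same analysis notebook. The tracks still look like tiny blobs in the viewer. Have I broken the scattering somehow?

Your scattering is almost certainly fine. The notebook is probably still measuring from the origin, so every tiny blob at z = 500 nm appears 500 nm away, swamping the energy dependence.

1. Print the mean final x, y and z. Values near 0, 0 and 500 nm confirm it.
2. Subtract each electron's starting position from its final position before taking the length. Don't just subtract 500 from the old distances, since that loses the sideways motion.
3. Restart the notebook and reanalyze the existing output. Yesterday's nanometre distances should return without a new simulation.

Read the starting position from the output if you can, so the next source move takes care of itself, and fix any radial histograms or cuts that also assume the origin.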